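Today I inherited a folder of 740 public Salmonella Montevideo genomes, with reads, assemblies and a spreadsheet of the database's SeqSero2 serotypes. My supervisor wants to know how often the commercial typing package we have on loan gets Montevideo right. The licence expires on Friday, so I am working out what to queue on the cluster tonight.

I need my own SeqSero2 calls first. The spreadsheet's may differ despite coming from that program, and one consistently misfiled relative could account for most of the package's supposed failures. I'll report the matching fraction against each set.

If a conflicting group appears, SISTR's cgMLST name can't reassure me, because the nearest reference may carry different antigens. I'll make a tree of the contested antigen gene with references for both serovars, then cluster allele profiles and gene content. I'll change labels only where my calls, the tree and the clusters agree.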